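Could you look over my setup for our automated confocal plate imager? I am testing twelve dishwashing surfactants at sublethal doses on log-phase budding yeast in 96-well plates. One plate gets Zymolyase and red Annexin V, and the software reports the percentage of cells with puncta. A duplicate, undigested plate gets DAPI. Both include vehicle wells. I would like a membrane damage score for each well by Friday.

Puncta arise at ordinary bud scars as well as wounds, so your software will count healthy mothers. Add Calcofluor white to the Annexin plate and acquire whole-cell stacks. Drop puncta on chitin rings, but preserve those on chitin spots, which mark wounds. Score the percentage of cells with puncta outside rings. Scar staining is sparsely documented, so inspect your vehicle wells for it.

DAPI probably misses most wounds because they reseal using calcium. Run surfactant and vehicle wells with and without 20 mM EGTA for 15 minutes, as confirmation only, since EGTA may sensitize cells.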